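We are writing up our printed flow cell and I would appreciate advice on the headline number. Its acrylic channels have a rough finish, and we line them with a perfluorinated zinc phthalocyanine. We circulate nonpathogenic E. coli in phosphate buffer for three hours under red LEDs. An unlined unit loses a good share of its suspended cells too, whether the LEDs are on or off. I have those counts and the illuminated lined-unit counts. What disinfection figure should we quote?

A quick figure, lined loss minus unlined loss, could sell your device short. The unlined loss ignores light, which suggests that cells stick to the rough walls. Your lining covers those walls, and such fluorinated films can reduce that loss to almost nothing. You would be removing a background that is no longer there.

The missing experiment is the lined unit with the LEDs off.

1. Complete at least three runs of all four conditions, keeping flow, aeration, temperature and sampling alike.
2. Convert each to L = log10(starting count / ending count).
3. Quote [L(lined, on) − L(lined, off)] − [L(unlined, on) − L(unlined, off)], assuming independent losses.

Your second bracket should be near zero. If L(lined, off) is too, claim essentially the entire illuminated reduction and list the unlined loss on its own.

Do not skip that run, because low adhesion has little evidence behind it and may not hold for your lining. To handle a sizeable dark loss, or exclude light-induced sticking, recover cells from the walls and compare total survivors.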